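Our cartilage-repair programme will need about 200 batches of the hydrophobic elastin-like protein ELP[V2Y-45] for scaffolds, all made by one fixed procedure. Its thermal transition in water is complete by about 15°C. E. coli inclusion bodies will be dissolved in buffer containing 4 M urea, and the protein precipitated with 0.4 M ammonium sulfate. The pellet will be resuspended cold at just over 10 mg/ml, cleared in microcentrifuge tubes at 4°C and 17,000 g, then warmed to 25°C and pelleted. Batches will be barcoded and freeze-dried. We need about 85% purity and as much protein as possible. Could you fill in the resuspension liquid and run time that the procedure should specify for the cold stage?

We want the cold spin to remove contaminants while leaving our protein in the liquid, and we have little temperature margin. A transition that is complete by 15°C starts below that, and at just over 10 mg/ml this tyrosine-rich protein may already be associating at 4°C. Ammonium sulfate carried over in the pellet will push the transition lower still, so we cannot assume that cold means fully dissolved.

That makes saline or a substantial phosphate buffer unattractive, because more salt encourages aggregation and leaves residue after freeze-drying. Keeping 4 M urea would help solubility, but it would also keep contaminating proteins dissolved and raise the transition, jeopardising recovery at 25°C. Cold water dilutes the residual salt, leaves many denatured host proteins insoluble and preserves the warm precipitation we need.

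Now consider what happens to product and debris during the same spin. Coarse debris has only a centimetre or two to travel in a microcentrifuge tube, and at 17,000 g it should pellet within a minute or two. Small ELP aggregates will sediment more slowly, so continuing for the customary ten to thirty minutes could increasingly remove product for little gain in purity. A longer run also gives any rotor warming more time to act. With one fixed procedure, all 200 batches could lose a similar share into the discarded pellet and still look reproducible and pure.

A short spin will leave some fine material, but we need only about 85% purity, and soluble contaminants should largely stay behind when we pellet the ELP warm. Barcoding and freeze-drying come too late to affect this separation.

We should specify ice-cold ultrapure water for resuspension and a two-minute spin at 17,000 g and 4°C. Prechill the rotor and tubes, and transfer the supernatant immediately. Losing aggregated product during a longer spin is a risk we have inferred, not measured. We can be fairly confident about water, and moderately confident that two minutes will meet the purity target with good recovery.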